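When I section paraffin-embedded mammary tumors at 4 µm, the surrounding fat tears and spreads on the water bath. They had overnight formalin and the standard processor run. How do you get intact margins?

The fat is most likely underprocessed. Standard runs often dehydrate and clear it incompletely, so wax never infiltrates properly and the margin disintegrates on the water. I'd use thinner slices and a longer schedule, but check the bath first, since excess heat also spreads fat.

Float a section from a well-chilled block at 38 to 40 °C. If it holds, you only need to adjust your sectioning. If the fat in the block is soft, greasy or sunken, or smells of xylene, it needs reprocessing.

For the next tumors:

- Slice them 2 to 3 mm thick, keeping tumor and margin together, and lay them flat in uncrowded cassettes.
- Fix for 24 to 48 hours in 15 to 20 volumes of 10% neutral buffered formalin, since overnight is marginal for fatty tissue. Keep the time consistent if you plan immunostaining.
- Ask for the fatty tissue or breast program with fresh reagents. A reasonable start is an hour each in 70%, 80% and 95% ethanol, then three changes each of absolute ethanol, xylene and wax at 60 to 90 minutes per change, with vacuum on the wax. Use the shorter times for small mouse tumors, which can turn brittle.
- Chill faced blocks on ice for 15 minutes and cut slowly with a fresh blade. Going to 5 µm often helps.
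- Collect sections on charged slides as soon as they flatten, drain upright and dry overnight at 37 °C before baking for 30 to 60 minutes at 60 °C.

To rescue existing blocks, melt them down, give them two or three hour-long changes of fresh wax and re-embed. If they stay soft, take them back through xylene to fresh absolute ethanol, then forward on the longer schedule. Try your least valuable block first, and photograph it before melting so you can restore the orientation of the margin.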